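Anyone recording from ion channels would expect an inhibitor's settled effect to represent its first one. Lotilaner, an insecticide, defies this. Arriving with a low dose of transmitter, it initially enlarges a fly receptor's current and only afterwards suppresses it, for reasons still unproven. When a response changes course, its end cannot tell you its beginning.

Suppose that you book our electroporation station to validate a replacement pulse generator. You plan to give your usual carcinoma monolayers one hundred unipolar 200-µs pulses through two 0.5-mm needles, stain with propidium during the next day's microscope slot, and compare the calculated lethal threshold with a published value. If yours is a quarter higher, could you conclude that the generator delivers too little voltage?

Your plan also sees only the end of a changing response. Like the current, the lesion can peak and then decline, although here the reason is probably that dead cells float off and survivors reclaim the margin. A border moving from 0.5 to 0.4 mm adds about 25% to the threshold, enough to condemn a sound generator. Unlike the channel recording, though, this assay shouldn't be read at once, because temporarily porous cells also take up dye.

We recommend staining at 2–4 hours. Not every laboratory finds the same behaviour, so check separate wells through 24 hours, and check when the reference value was measured.

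Please change the electrodes too. Lethal pulses of about 100 µs or longer can insulate a slender cathode with bubbles, shifting local fields in either direction. Start with a 1.2-mm cathode and a 0.5-mm anode at 2.2-mm centre spacing, inspect your strongest train for gas, and measure only around the anode.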